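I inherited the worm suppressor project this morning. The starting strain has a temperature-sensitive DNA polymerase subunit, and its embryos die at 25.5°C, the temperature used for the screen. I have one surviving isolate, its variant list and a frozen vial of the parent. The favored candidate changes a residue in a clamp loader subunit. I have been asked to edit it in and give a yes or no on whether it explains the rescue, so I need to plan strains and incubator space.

My first thought is to edit the parent and count larvae at 25.5°C. If that matches the isolate, causality is settled without other temperatures. But what would dead embryos tell me? The isolate passed the screen with all its variants together. This one could improve replication and still fall short of survival without the rest. I can't give a no from that condition alone.

So the main job is to find where a small improvement would show. While the edits are being made, I'll test the parent at 25.5, 25, 24.5°C and onward until larvae start appearing. Half a degree might be enough, but I have no basis for assuming a particular gap. I'll write down that threshold and every half-degree step up to 25.5°C before scoring edited animals, and all of those conditions will go in my report.

I need three edits. The candidate goes into the parent, with independent lines to confirm any rescue. It comes out of the isolate, to test whether it is necessary there. It also goes into wild type, since an altered clamp loader could be harmful.

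Every temperature gets all of these, plus the parent and the untouched isolate. With steps this small, I need loggers among the plates. I'll shift everyone as L4s for the same length of time, plate mothers singly, and divide each one's hatched embryos by her total laid. Comparisons stay within a temperature. If the candidate has a cost, my baseline is the product of the single-mutant viabilities, so hypothetical values of 0.15 and 0.60 would give 0.09.

Rescue only below 25.5°C will mean yes, it is a partial suppressor. If the isolate does better than the edit, I'll suspect background contributors. I'd also like to time early divisions to see whether the replication-related delay eases. I'll answer no only if the revertant survives as before and the recreated allele fails even at the parent's threshold.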